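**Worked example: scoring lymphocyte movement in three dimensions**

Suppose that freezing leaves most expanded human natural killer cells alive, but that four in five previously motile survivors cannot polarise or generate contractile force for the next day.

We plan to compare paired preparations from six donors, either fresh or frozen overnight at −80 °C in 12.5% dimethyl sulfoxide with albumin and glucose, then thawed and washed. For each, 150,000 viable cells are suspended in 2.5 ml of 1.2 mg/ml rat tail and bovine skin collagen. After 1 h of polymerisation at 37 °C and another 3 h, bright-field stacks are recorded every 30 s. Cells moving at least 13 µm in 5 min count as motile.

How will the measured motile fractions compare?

The final number is moving cells divided by all cells scored, so both groups need following from the vial to the image. After thawing, the preparation contains motile survivors, disabled survivors, cells that were never motile and some dead cells. Washing removes dimethyl sulfoxide and loses some cells, and the viable count then includes disabled cells because their membranes are intact.

One risk is that disabled cells are selectively left behind, enriching the imaged population for movers. Erasing the difference would require losing most of the stationary cells. However, pelleting and pipetting do not depend on polarity or contractility, and any settling before the collagen sets should affect both kinds of living cell similarly. The gel then traps them together, with no requirement to crawl into it. Imaging begins about four hours after embedding, well within the day-long defect.

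A second risk is that disabled cells are scored as moving. They would need to travel 13 µm, roughly a cell diameter or more, in five minutes. Lymphocytes can migrate with little adhesion, but sustained movement through collagen still needs polarity and force. Brownian motion and drift in a set, equilibrated gel should fall well below that threshold, while 30 s intervals are short enough to follow real movers.

Finally, dead cells accompany the 150,000 viable ones and may be scored as stationary in bright field. As a rough illustration, if 80% of scored thawed cells were alive, against nearly all fresh cells, the ratio would fall from 0.20 to 0.16. With most cells surviving, this modestly enlarges the difference.

The frozen preparations should therefore show about one fifth of the motile fraction of their fresh partners, or somewhat less if dead cells are counted. For example, a donor with 30% motile fresh cells would give roughly 5 to 6% after freezing.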